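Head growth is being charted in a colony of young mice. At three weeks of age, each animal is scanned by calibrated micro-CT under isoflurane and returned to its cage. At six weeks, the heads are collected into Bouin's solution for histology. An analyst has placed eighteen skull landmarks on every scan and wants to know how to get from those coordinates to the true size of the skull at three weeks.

Let the landmarks in the living animal lie at distances d from their centroid. Its centroid size is then S = √(Σd²).

Suppose that preparation before imaging multiplies every distance by a retained fraction r. The scanner records M = √(Σ(rd)²) = rS, so S = M / r. No cube root appears, and calibrating the scanner reveals nothing about r.

The value of r depends on what happened to the tissue before the scan. For soft day 10.5 embryonic heads treated with formaldehyde and Bouin's, a starting value is 0.735, so an uncorrected reading is about a quarter too low. That value is not consistent across laboratories and should be checked by measuring specimens both fresh and fixed. It should not be assumed for ossified skulls.

Here, the mice were scanned alive and went back to their cages. Bouin's enters three weeks after the coordinates were captured. Hence r = 1 and S = M.

The analyst should calculate centroid size directly from the calibrated landmarks and report its mean and spread, with the usual repeat landmarking to estimate error. Any shrinkage allowance would introduce a bias.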